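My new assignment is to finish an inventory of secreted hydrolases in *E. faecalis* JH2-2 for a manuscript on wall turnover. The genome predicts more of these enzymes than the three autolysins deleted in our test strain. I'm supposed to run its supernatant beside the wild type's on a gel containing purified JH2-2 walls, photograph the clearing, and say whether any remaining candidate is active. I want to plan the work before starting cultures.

A blank mutant lane would tempt me to write that nothing remains, and that would be wrong. This background secretes AtlE, which is invisible on parental walls but gives a band on autoclaved cells with poor cross-linking. What I put in the gel deserves most of my attention.

Probably a looser wall needs fewer cuts to clear, but that is unproven. Autoclaved whole cells, perhaps with the long renaturation, could be enough, so I need parental cells prepared the same way.

First, I'll grow JH2-2 and its Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative, which keeps substrate and enzyme in one background. I'll harvest around OD600 0.3, since AtlE digests unstripped exponential-phase walls more readily than stationary-phase ones in suspension.

Next, I'll autoclave both batches, strip half of each in 1 M HCl, and wash them. Stripping could help another candidate, as it helps AtlA on stationary-phase walls. However, it hinders AtlA on exponential-phase walls and prevents AtlE digestion altogether. That knowledge also comes from suspensions and isn't established for zymograms, so I'll cover both possibilities.

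Then I'll cast equal amounts of the four preparations separately. Each gel gets 20 µL of each overnight supernatant, a known hydrolase and a medium-only lane. Renaturation will take 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton. If we want relative band strengths, I'll do a separate 36-hour run.

If repeats consistently favor weakened cells, I can claim an advantage beyond preparation, though I can't pin it on cross-linking. If the bands match, autoclaved parental cells are sufficient. A sample that is blank everywhere goes into a suspension assay, and I won't call any enzyme absent.

I'll name bands only after deletion and complementation, and I'll start both substrate cultures tomorrow.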